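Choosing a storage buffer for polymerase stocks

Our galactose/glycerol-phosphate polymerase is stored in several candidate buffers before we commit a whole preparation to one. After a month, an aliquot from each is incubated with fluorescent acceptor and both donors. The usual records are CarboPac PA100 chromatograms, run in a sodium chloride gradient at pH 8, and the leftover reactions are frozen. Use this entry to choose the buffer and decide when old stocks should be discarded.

Base both decisions on extension seen in a gel. A weakened stock may make only short chains, and on those the retention lost with each galactose can offset the retention gained with each glycerol-phosphate. Even five added repeats may pass for unused acceptor. Integrating late peaks would then exaggerate storage damage and condemn usable enzyme.

1. Prepare short standards by alternating single transfers with mutants that have one working transferase domain. Filter out the enzyme between steps to prevent polymerization.
2. Check that the standards separate from acceptor on 25% polyacrylamide, because single-repeat resolution is not assured. Inject them as well, since the retention evidence covers only one polymer family and column type.
3. Assay all stocks alike, starting from 25–50 nM enzyme, 50–250 µM acceptor and 5 mM of each donor. Choose the incubation from a fresh wild-type time course. Low enzyme limits chains started without acceptor.
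4. Include fresh wild-type, no-enzyme, no-acceptor and single-donor reactions, so that you can recognize true extension.
5. Quench, add one volume of 2 M sucrose so that samples sink into the wells, and run the gel. Always include unreacted acceptor, since tag and charge both influence migration.
6. Record fluorescence before staining with Alcian blue and silver. Staining is the established readout, but fluorescence should help with very short chains.
7. Count a stock as active if it gives an acceptor-dependent ladder or smear distinct from the acceptor and single-transfer lanes.
8. Recheck doubtful stocks on HPLC with only the next required donor. Galactose gives an earlier peak and glycerol-phosphate a later one, proving one transfer only. Alternatively, seek late polymer after a night with a hundredfold donor excess.
9. Choose the buffer whose products most resemble those of fresh enzyme. Never discard a stock merely because its peak stayed put with both donors present.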